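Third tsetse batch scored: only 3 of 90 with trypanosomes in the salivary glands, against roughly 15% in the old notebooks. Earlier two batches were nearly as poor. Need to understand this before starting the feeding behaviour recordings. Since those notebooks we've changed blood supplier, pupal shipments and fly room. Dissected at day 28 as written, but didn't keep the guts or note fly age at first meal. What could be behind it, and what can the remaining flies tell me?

My first suspect is fly age at the infective meal. Susceptibility drops steeply after emergence and after a clean feed, and the new shipments may have shifted the timing. Next time I'll collect emergences daily and give the infective feed as the first meal, ideally within about 24 hours, removing flies that don't engorge. I'll also record sex, since males develop gland infections more readily.

Blood comes next, so I'll check species, treatment, storage and any trypanocide use in donors. Then I'll log the room at cage level, aiming for 25 °C and about 75% humidity, because cool conditions slow maturation. Heavily passaged parasites can also lose transmissibility.

The remaining flies can separate establishment from maturation. I'll dissect about 30 now, after two days without food, scoring midgut, proventriculus and glands. Few infected guts would point to age, blood or inoculum. Plenty of infected guts with empty glands would point to temperature, sex ratio or parasite line. I'll hold the rest to days 35 to 40 to see whether they're merely slow.

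After that I'll split one shipment, comparing young and older flies on two blood sources, with midguts checked around day 10. If all do poorly, I'll thaw an early stabilate. For the recordings, screening saliva on warm slides will identify infected flies alive.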